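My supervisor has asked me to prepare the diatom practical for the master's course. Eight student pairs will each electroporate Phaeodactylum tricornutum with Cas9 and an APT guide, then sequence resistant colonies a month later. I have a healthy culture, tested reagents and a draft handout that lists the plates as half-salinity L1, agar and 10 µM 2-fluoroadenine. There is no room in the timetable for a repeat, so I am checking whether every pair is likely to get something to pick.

The plate recipe has no adenine in it, and that could leave students short of colonies. Adding 5 µg/ml to the same drug concentration should recover substantially more knockouts and still hold back unedited cells. For our two litres of agar, I need 10 mg of adenine free base and 3.06 mg of 2-fluoroadenine.

I can see why someone would skip it. Why feed a compound to mutants missing its salvage enzyme, especially when it makes normal cells sick? I cannot offer the class a proven mechanism, but what counts is how many fresh mutants grow. Testing the supplement on our stock culture would only steer me wrong.

The dose is not a known optimum and the supporting evidence is slim, so I will rehearse once. I will share one transformation evenly between the old and new recipes, run no-guide cells on both, and compare genotyped knockouts per cell spread.

The handout also needs two unselected recovery days, several plating densities, and at least a fortnight before restreaking. Starter flasks and viability plates will get no adenine.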